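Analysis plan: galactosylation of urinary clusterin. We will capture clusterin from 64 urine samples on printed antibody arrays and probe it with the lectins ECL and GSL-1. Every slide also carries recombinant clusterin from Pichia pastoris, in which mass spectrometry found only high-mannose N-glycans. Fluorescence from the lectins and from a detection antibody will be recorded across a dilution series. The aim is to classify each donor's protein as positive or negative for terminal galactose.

Yeast glycoproteins showing only high-mannose glycans can bind ECL, GSL-1 and EEL, with the first two sometimes exceeding signals from galactosylated forms. A Pichia-based cutoff could therefore hide positive donors. We will instead digest urinary clusterin with β1-4-galactosidase for ECL, or α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1, verifying removal and equal capture. Each cutoff will be the digested replicates' mean plus three standard deviations. Positives must exceed it and lose signal relative to mock digests. Because evidence is limited and laboratories disagree, we will check our Pichia material against buffer-only spots.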